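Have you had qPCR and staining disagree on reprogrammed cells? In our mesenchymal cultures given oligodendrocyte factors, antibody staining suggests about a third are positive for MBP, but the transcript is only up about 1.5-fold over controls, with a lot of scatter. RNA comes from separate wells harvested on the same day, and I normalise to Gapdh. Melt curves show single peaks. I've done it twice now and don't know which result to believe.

I'd believe the qPCR for now. Mbp is so abundant in oligodendrocytes that a third of cells converting should raise it by orders of magnitude, and a scattered 1.5-fold is effectively no change.

The likeliest culprit is background staining, since stressed mesenchymal cells autofluoresce and bind antibody, and a vector reporter can bleed through. Image factor-treated wells unstained, with secondary alone and with an isotype control, alongside fully stained control cells and real oligodendrocytes, all at identical settings. Convincing MBP should be in branched cells. If flat cells glow diffusely, titrate the antibody, switch to far-red and reset the threshold.

Both results could also be right, since rat adipose stromal cells, at least, express some MBP untreated. If your controls stain specifically too, count branched cells positive for myelin-associated glycoprotein (MAG) instead, from about four weeks, after checking that controls lack it.

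Next, look at the raw Ct values. If Mbp is above about 32 in both groups, you're comparing noise. Run brain cDNA and no-RT controls, because a single melt peak doesn't prove that the product is right. If brain amplifies late, redesign the primers. If brain is fine and your controls amplify early, check that the primers aren't also detecting Golli transcripts, which occur outside oligodendrocytes.

Less likely, Gapdh has shifted or loosely attached converted cells are being washed off before extraction. Add a second reference such as Tbp, and lyse directly in the well.

If it's still ambiguous, run Mag on your existing cDNA (Plp1 and Mog can also be present at baseline) and a western for MBP. If neither rises above controls, the cells haven't become mature oligodendrocytes.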